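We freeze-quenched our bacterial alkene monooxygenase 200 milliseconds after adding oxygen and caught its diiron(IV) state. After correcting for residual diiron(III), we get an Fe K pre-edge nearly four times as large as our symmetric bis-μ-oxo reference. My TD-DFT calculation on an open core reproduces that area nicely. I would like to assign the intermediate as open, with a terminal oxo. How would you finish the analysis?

Hold the assignment, because a closed core with unequal bridges could match that area too, through the same 3d–4p mixing. Support for this is limited, so calculate symmetric and distorted closed alternatives in your protein. Let two measurements choose among them. Compare their iron separations with EXAFS, expecting roughly 2.8–3.0 Å when closed and 3.2 Å or greater when open. Then simulate Mössbauer spectra using both computed isomer shifts and the measured splitting. A long separation plus one narrow doublet would support your proposal. Two doublets alone would not distinguish the topologies.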